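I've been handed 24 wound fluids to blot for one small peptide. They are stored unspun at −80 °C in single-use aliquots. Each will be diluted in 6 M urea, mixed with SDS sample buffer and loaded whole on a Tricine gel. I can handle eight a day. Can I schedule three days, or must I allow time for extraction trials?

Repeated thawing isn't a concern with single-use aliquots. What catches my eye is wound fluid in plain urea, since preparation can quietly divert a target into the waste. A clearing spin does that to membrane-bound proteins in worm lysates, making them look depleted. Ultrafiltering wound fluid in urea alone also loses peptides, probably through binding to retained protein or membrane.

Such losses need a discarded fraction, however, and I have none. With no filter or pellet, bound and free peptide both enter the well. Extraction trials would have nothing to rescue. I'll book three days, randomise eight samples to each, and include the usual shared reference on every blot.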